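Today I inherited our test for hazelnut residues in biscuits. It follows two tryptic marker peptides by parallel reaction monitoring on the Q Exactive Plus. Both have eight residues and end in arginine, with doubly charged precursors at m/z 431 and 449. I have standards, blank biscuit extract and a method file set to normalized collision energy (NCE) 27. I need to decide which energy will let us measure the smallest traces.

Markers this short break easily, so surplus energy probably destroys the fragments I need. NCE 27 converts to a direct collision energy of about 21-22 here, whereas such peptides usually respond best at 10-12. I will therefore start at 10, the instrument's minimum, and climb by 2 until fragment areas clearly drop. A curve that only descends is plausible. I would record its maximum as being at the instrument limit, with the true optimum possibly lower. Evidence for this range is limited, so each marker's own curve will settle its setting.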